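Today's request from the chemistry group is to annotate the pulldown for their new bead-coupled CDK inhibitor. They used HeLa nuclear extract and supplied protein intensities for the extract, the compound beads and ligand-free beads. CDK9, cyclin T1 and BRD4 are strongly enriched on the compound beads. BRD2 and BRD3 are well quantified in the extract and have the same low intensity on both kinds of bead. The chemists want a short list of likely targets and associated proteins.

BRD4 makes me pause, because kinase inhibitors sometimes bind bromodomains themselves. The warning signs are a ligand already known to enrich the BET family, such as VI16743, or BRD2 and BRD3 coming down alongside BRD4. In those cases I would call them putative direct binders even with CDK9 present.

Neither sign applies here. This compound has no such record, and BRD2 and BRD3 were available in the extract but stayed at background. Their lack of enrichment is therefore informative and isn't a detection failure. The one family member that was captured is the one whose C-terminal motif recruits CDK9-cyclin T, and both of those proteins came with it. The ordinary explanation fits well.

I will go ahead with the usual annotation. CDK9 goes down as the likely direct target, cyclin T1 as its partner, and BRD4 as probably captured indirectly through that complex. BRD2 and BRD3 are background. I will note that these assignments are inferred from enrichment and known interactions, and send the list this afternoon.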